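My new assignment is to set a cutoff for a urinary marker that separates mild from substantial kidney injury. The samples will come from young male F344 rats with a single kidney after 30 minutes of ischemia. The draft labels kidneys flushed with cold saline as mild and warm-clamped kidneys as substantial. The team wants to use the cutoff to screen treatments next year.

Most people would fit the cutoff straight to those labels, but they could be backwards. Cold saline flushing injures these kidneys more, and for longer, than clamping alone, with the extra vessel surgery possibly contributing. I'll flush with histidine-tryptophan-ketoglutarate (HTK) at 4 °C, which raises early urea less than saline does. Since results differ between labs, I'll check it here beside saline and unflushed rats given identical surgery. Even HTK won't automatically count as mild. I'll assign severity from urea, creatinine and blinded necrosis scores, and then fit the cutoff.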